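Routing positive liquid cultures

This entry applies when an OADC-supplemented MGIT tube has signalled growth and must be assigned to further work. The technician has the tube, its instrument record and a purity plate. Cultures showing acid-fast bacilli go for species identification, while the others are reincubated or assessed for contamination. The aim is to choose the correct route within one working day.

The usual instinct is to heat-fix and stain, but bacilli then wash away and cultures get misrouted.

1. Air-dry a thin smear and heat at 65°C for 2 hours for initial fixation.
2. Expose it directly to UV-C, which makes the broth's albumin grip the cells. Allow 10 minutes in a crosslinker at about 3.5 mW/cm², or at least 4 hours under a closed cabinet's germicidal lamp.
3. Stain beside a medium blank, because debris also persists. Treat slides as infectious.
4. Send positives for identification. Reincubate negatives, since UV may weaken the staining of scarce bacilli.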